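Whatever accompanies a structure into the test tube is liable to be reported as part of it. Purified photosynthetic complexes, for instance, bring along variable amounts of loose carotenoid pigment. Compare a mutant's spectrum with a normal one, and this baggage resembles a change in the built-in pigments, until another gentle purification removes it.

Virus shells pose a similar problem. Cellular RNA can settle at their level in a density gradient and resist digestion, so it passes for cargo, although virus-free cells yield it too. In both cases, being recovered together is mistaken for belonging together.

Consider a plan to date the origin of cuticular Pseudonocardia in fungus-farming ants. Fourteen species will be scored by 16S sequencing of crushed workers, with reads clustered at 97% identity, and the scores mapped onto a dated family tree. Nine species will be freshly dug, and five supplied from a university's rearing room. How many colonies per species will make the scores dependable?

That depends on what a positive sample contains. A crushed ant delivers gut and surface together, much as a gradient band delivers stray RNA with shells. Bacteria gained indoors resemble the loose pigment in reflecting a sample's history, though they can be real colonists that cleaning won't distinguish. Both add false hosts to the tree and can push the origin too early, however many colonies are tested.

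Several early-branching lineages carry gut Pseudonocardia in the same 97% cluster as the cuticular form. Captive ants can also gain cuticular strains missing in the wild, and the stability of Acromyrmex cannot be assumed for other genera.

So count only colonies preserved at collection, with propleural plates and guts sequenced separately. Ten independent negative colonies put the 95% upper bound on prevalence near 26%, and twenty near 14%, assuming reliable detection. Require consistently positive plates for presence, and score species with only captive or whole-ant records as unknown.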